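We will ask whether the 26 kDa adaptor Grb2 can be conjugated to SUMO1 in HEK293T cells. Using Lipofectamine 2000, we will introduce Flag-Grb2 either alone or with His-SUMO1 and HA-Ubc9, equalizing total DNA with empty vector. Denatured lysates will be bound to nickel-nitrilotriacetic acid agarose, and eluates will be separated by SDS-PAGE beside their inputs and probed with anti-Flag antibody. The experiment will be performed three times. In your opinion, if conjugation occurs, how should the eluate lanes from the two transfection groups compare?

The assay combines two selections. Nickel resin captures His-SUMO1 and anything covalently attached to it, while anti-Flag reveals only the tagged Grb2 in that material. Denaturation inactivates SUMO proteases and disrupts noncovalent complexes, so Grb2 that merely associates with SUMO or a SUMOylated partner should not be retained through that interaction.

One possible complication is direct sticking of abundant, unmodified Flag-Grb2 to the resin. A little is plausible, but it would run near 27 kDa and appear in both groups, so it would not imitate a conjugate. A residual Grb2 dimer could run nearer the region of interest, but it is unlikely to survive denaturation and reducing SDS-PAGE, and should not depend on His-SUMO1.

Another consideration is that usually only a small fraction of a substrate carries SUMO. This may make the conjugate invisible in the inputs, but extra Ubc9 and nickel enrichment are well suited to revealing it in the eluate.

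If conjugation occurs, the eluate from cells given Flag-Grb2, His-SUMO1 and HA-Ubc9 should show an anti-Flag band at roughly 42 to 50 kDa, since one SUMO1 adds about 15 to 20 kDa in apparent mass. Fainter, higher bands may appear if several lysines are modified. The Flag-Grb2-only eluate should lack these bands, because any conjugates with endogenous SUMO have no His tag, and should be blank apart from possible background near 27 kDa. Both inputs should show similar amounts of unmodified Flag-Grb2. That pattern would show that Grb2 can be conjugated to SUMO1 under these overexpression conditions.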